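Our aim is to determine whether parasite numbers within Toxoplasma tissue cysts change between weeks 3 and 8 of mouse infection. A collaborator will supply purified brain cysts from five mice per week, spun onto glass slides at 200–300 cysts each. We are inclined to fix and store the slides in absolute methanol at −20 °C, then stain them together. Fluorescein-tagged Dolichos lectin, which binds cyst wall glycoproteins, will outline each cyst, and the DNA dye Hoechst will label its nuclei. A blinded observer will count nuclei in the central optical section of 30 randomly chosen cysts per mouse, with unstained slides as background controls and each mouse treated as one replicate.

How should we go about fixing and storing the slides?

If the mice are infected together, staining everything at once means the week 3 slides spend five weeks longer in methanol than the week 8 slides. Any deterioration could therefore look like a change with infection age. Methanol fixes by removing water and precipitating proteins, and DNA is insoluble in it. With almost no water and a temperature of −20 °C, nuclease activity and hydrolysis are negligible. Since we are counting nuclei, a slight difference in Hoechst brightness would hardly matter anyway.

The wall also has to remain recognizable. Methanol extracts lipids and unfolds proteins, which can destroy some antibody epitopes, but Dolichos binds N-acetylgalactosamine sugars covalently attached to wall proteins. Those stay with the precipitated protein and do not depend on its folding. The fluorescein is added after storage, so it has no opportunity to fade in the freezer.

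Older cysts might have more developed walls that admit dye less readily, giving falsely low counts at week 8. However, Hoechst is a small molecule that enters even living cells, and methanol permeabilizes the membranes in its way. The much larger lectin only needs to reach the wall itself, so access is unlikely to limit either stain.

Then there is shape, because spinning can flatten cysts and dehydration can shrink them, altering how many nuclei fall within one optical section. Both ages receive the same treatment, though, and dehydration of something tens of micrometres across finishes within minutes, so extra weeks should add no appreciable shrinkage. The central count remains an index of parasite number rather than a whole-cyst total, as it would with any fixative. Formaldehyde would not undo the flattening, and subsequent storage in buffer would give the older slides more opportunity to deteriorate.

None of these concerns is likely to distort the comparison, and we can be fairly confident in the original choice. We should fix and store the slides in absolute methanol at −20 °C, then stain them together as planned.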